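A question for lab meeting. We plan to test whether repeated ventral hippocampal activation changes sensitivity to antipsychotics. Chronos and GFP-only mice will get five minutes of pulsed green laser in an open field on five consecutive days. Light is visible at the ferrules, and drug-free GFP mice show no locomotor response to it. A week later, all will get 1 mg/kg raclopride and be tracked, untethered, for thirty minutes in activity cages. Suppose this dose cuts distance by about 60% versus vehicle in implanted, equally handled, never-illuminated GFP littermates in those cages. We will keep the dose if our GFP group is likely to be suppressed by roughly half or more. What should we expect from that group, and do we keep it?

The 60% reduction comes from GFP littermates that were implanted, handled equally and tested in the same activity cages at the same dose. That covers genetic background, surgery, fluorophore expression and apparatus. The benchmark mice were never illuminated, however, whereas our controls will have had five short sessions of visible green light. The forecast depends on whether that leaves anything behind a week later.

Visible light can act as a cue, and an arousing cue might partly overcome the slowing caused by D2 blockade. That would concern me if the laser were running during the drug test. These mice will be untethered, without laser light, and in a different apparatus. The light is also never paired with raclopride, so there is no evident route to a conditioned drug response, and a first dose allows no prior tolerance.

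Repeated flashing could be stressful enough to alter dopamine signalling, but the exposure totals only twenty-five minutes, and drug-free GFP mice show no locomotor response to it. That does not prove that the light is inert, though it gives me little reason to expect a lasting change. Tissue heating at ordinary powers should pass quickly, and GFP provides no light-gated current to drive plasticity.

A low baseline could hide suppression if the mice had become habituated, but their repeated sessions take place in the open field, so the activity cages should still prompt exploration. The benchmark already shows that a thirty-minute drug effect is plausible in those cages. Any lasting change in the Chronos mice is the experimental question and does not alter the forecast for controls.

I expect the GFP group to travel about 60% less than comparable vehicle-treated mice, and we should keep 1 mg/kg. The one precaution is to match the interval between injection and tracking to that used for the littermates, because raclopride acts quickly and wears off fairly soon. I am fairly confident that suppression will reach roughly half or more, although a small group could land somewhat either side of the estimate.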